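Blank agar plates might persuade you that a culture of intestinal worms is free of bacteria. Yet mycoplasmas generally fail to show on routine agar, and they also lack the molecule that endotoxin tests detect.

Likewise, cells that stop binding antithrombin after a gene deletion may seem to have lost all 3-O-sulfate from their surface sugars. Most can remain, in arrangements that antithrombin ignores. Each test covers only part of its supposed target.

Exercise.

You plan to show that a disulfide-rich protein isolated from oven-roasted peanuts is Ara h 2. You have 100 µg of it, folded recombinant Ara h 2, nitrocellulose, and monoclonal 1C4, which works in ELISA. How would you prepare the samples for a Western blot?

Solution. A narrowly selective reagent must here recognise two forms, and success with one can conceal blindness to the other. The recombinant resembles the readily cultured bacteria or the antithrombin-binding sugars. Your isolate could be the overlooked form, and so be misidentified.

The remedy has to be learned for this antibody, because its failure is unexplained. 1C4 can miss roasted-peanut Ara h 2 without reduction, even while detecting the recombinant, so do not omit reductant on account of the disulfides or the ELISA. Mix three volumes of sample with one of 4× SDS buffer containing 300 mM DTT. Heat at 95 °C for 10 minutes, load 2 µg, and look for two bands near 16–18 kDa.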